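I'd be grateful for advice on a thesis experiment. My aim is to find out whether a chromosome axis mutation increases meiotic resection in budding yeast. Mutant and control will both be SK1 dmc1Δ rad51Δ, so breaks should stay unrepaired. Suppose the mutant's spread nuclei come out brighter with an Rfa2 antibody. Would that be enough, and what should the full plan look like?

Brighter nuclei would not be enough. Spreads from this background contain large Rfa2 clumps where DAPI is weak, and such clumps are frequent even in rad50S cells that cannot resect. Reduced Red1 makes them more common in dmc1Δ rad51Δ cells. Whether your mutation does likewise is something to read from your slides.

Build the claim on a Southern blot of a hotspot such as CCT6. Extensive resection prevents cutting at restriction sites, so bands appear above the parental fragment. Quantify them as a share of the lane and take away the share at 0 h. Assay break formation separately, since extra breaks and longer tracts both yield more resected DNA.

For the microscopy, prepare a matched rad50S control and co-stain everything for Zip1. Blind the slides, inspect 100 or more Zip1-positive nuclei per strain, and report the proportion with clumps, keeping foci and tracks as separate categories.

Write that the mutant resects further only if the blot supports it once break levels are taken into account.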